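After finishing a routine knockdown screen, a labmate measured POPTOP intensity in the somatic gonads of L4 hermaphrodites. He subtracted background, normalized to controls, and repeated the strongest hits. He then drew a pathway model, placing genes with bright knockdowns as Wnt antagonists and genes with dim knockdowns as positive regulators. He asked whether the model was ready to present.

His measurements are useful, but they cannot set the direction of his arrows. The same reasoning would make LIT-1 an antagonist, since losing this activator lifts gonadal POPTOP about two- to threefold. The array seems able to respond positively to retained nuclear POP-1. That link is correlative and experience elsewhere is mixed, so he should check his strain with a temperature-sensitive lit-1 mutant, shifted a day before imaging.

Each arrow then needs two further observations. One is GFP::POP-1 localization in the gonad itself, since whole-worm blots can miss local changes. The other is cell fate. He should treat mothers, weakening the RNAi for essential genes, and count seam cells in the progeny. Sixteen per side is normal, fewer suggests the unsignaled fate, and a large excess suggests lost POP-1 repression.

A bright hit with surplus nuclear POP-1 and missing seam cells probably restrains POP-1 and may support signaling, although seam cells speak only indirectly for the gonad. Hits without corroboration, including dim ones, should stay off the diagram.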